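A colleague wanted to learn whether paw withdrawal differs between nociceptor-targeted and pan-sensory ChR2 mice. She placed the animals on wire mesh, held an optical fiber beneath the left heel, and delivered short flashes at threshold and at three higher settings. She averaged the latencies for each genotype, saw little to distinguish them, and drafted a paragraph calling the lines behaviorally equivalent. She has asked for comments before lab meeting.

Most people would next add more intensities, but every flash would still synchronize the afferents. The draft supports similarity under pulses only. Slowly increasing light can expose a large difference, although this has been examined in few animals.

She should clamp the fiber, because handheld delivery wavers by roughly a tenth, and keep the spot constant. She should then add a ramp whose intensity equals Imax × t/(15 s), cut off at withdrawal. A reasonable first choice of Imax makes the quicker genotype respond in about 1–2 s. Both genotypes need that same ramp, at least seven times per animal, counterbalanced with flashes and separated by rests of two minutes or more.

Genotype averages also erase inconsistency within animals. She should compare per-mouse medians and coefficients of variation (SD/mean), and show cumulative distributions for both waveforms with nonresponses censored.

On mesh, video must confirm that late responders stayed illuminated. Opsin-negative controls should receive the entire ramp. She should also score licking and guarding, because later withdrawal need not mean less pain.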